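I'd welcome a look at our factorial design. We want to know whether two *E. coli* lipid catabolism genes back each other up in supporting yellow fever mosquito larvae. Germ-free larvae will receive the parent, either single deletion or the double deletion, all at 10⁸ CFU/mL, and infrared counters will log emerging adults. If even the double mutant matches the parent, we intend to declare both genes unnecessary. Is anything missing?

That declaration could write off genes that matter. Fatty acid degradation mutants equal their parent at your dose, presumably because so many added cells provide compensating metabolites, but yield fewer adults from a small inoculum even when growth and colonisation are normal. Make dose another factor by testing all four strains at roughly 10³ CFU/mL too. Check doses by plating, and count viable bacteria in water and larvae to separate out colonisation failures. Compare each mutant with the parent at the same dose, and call the genes unnecessary only if the low-dose intervals also exclude a meaningful loss.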